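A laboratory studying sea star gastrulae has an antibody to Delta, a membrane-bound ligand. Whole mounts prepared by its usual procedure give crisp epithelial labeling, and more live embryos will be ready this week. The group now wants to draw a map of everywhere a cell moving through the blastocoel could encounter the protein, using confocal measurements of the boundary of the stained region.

Prepare embryos with a 20-minute fixation in PEM-buffered formaldehyde, and compare them with the usual preparation before drawing any boundary.

Start with the living cell. A tethered ligand can extend as far as the membrane bearing it, including any projections. An antibody, however, reports only membrane that survived fixation. If projections disappear, the boundary retreats to the cell body while the correct tissue stays bright.

This happens to sea urchin Ephrin. Most of it occupies basal cytonemes, 0.1–0.2 µm wide and up to 15 µm long, which are lost in methanol and in seawater or ordinary buffered formaldehyde. PEM preserves them. That evidence is qualitative and concerns one ligand in one species, so sea star Delta may differ.

Because cytonemes contain actin, the fixative should support the cytoskeleton while crosslinks form. PEM probably does so with the help of calcium removal. Begin with fresh 4% formaldehyde in 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8.

Seawater brings about 10 mM calcium, and EGTA binds it one to one. With V volumes of fixative per volume of sample, the EGTA-to-calcium ratio is therefore about 5V/10. Concentrate the embryos, drain them, and add at least 20 volumes for a tenfold excess. Let them settle for 20 minutes at room temperature, rinse gently in PBS, block and stain.

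Since overall shape cannot reveal whether threads survived, try these conventional conditions on spares with phalloidin first. Compare seawater formaldehyde against PEM with and without 0.2% Triton X-100, selecting for long projections and an intact blastocoel. Check that each antibody tolerates your choice.

The possible thread length sets the field of view, so image the epithelium side-on with at least 15 µm of cavity, locating its base by DIC. Require actin in Delta-positive threads, use a nonexpressing region as a negative control, and confirm projections in live embryos with membrane GFP. Compare intensities only within one fixation condition. The map will show possible contact, leaving signaling to be tested.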